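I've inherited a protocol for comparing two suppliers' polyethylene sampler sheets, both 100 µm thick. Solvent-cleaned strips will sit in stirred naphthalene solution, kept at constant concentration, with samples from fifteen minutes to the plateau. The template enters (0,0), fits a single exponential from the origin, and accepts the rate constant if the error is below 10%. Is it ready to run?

The template settles the curve's form in advance, then judges it only by closeness of fit. But free parameters can buy a close fit by taking false values. In cell lineage work, locking in a crude family tree can make growth seem far too fast, possibly because the dates must accommodate misplaced cells.

My locked feature is one exponential from zero, and k is what can give way. Plastic particles often have a fast opening phase as diffusion layers develop, inflating k up to about tenfold with errors small enough to pass our test. I only suspect this for sheets, but it could make me rank the suppliers backwards.

I'll amend the protocol first. I'll add samples at one, two, five and ten minutes, remove (0,0), and let the intercept float. If it's negligible and k agrees with the template's for both suppliers, the template can stay. Otherwise, I'll use the free-intercept values provisionally and fit a transient model suited to flat sheets.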